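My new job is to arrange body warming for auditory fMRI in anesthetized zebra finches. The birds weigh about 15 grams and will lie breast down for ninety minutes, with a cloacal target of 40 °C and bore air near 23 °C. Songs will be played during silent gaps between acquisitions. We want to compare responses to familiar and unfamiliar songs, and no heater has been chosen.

Most people would worry about scanner noise drowning the songs, but the silent gaps address that. I'm more struck by a small, warm body in much cooler air, resting on very little of itself. If all the replacement heat enters where a body rests, that spot has to be hotter than the core, increasingly so as the spot shrinks or the air cools.

With a pad alone, the breast would carry that load. I could injure it, or add sensory input to every scan, while the cloacal probe reassured me. Feathers change both loss and contact, so this is only a suspicion.

The mouse case is established: floor heating can give 44–47 °C at the interface, with a normal core and a back near 35 °C, and enclosure air near core temperature removes the excess. I'll build a heated enclosure with a mesh support and raise the air gradually toward the birds' own target, watching for overheating. Mouse skin limits won't transfer directly. With fiber-optic probes calibrated in the magnet, I'll check that the breast, especially over any pipes, and the back both stay close to cloacal temperature.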